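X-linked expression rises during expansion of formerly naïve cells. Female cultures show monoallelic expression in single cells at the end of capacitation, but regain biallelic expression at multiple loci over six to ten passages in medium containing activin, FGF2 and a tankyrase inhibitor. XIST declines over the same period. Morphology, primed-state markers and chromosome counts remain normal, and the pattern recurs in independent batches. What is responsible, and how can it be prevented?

This is most likely erosion of X inactivation, in which de novo methylation silences XIST and genes on the inactive X progressively reactivate. It is common in primed culture but tends to be faster in this medium (XAF) than in E8, though the tankyrase inhibitor itself is not necessarily responsible. No medium reliably prevents it, but it can be limited.

1. Expand in E8 straight after capacitation. Lines may differ, so confirm the benefit by splitting one batch between both media.
2. Bank cells at the end of capacitation and differentiate within two or three passages.
3. Avoid lithium and GSK3 inhibitors during expansion, since both can promote XIST loss.
4. If E8 is insufficient, try knockout serum replacement and FGF2 on feeders, which can preserve XIST better.
5. Monitor XIST clouds, H3K27me3 domains and allelic expression every two or three passages.

Changing medium will not rescue eroded cultures, so return to an early bank or capacitate fresh naïve cells.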